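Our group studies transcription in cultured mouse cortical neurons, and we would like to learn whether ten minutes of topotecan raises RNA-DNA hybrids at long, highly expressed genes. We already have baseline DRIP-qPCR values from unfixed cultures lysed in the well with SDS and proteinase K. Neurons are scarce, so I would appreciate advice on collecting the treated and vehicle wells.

Wash out the topotecan and give the neurons about 15 minutes to reseal their DNA before lysis. Topotecan reversibly traps topoisomerase I on a cleaved strand. Adding SDS at that stage makes the nick permanent, which appears to let neighboring hybrids unwind during extraction. Vehicle wells are largely spared, so real induction can shrink or vanish.

After the pulse, rinse gently with warm PBS and add drug-free medium at 37°C. Wait the same 15 minutes for every well, aspirate, and scrape into room-temperature SDS/proteinase K buffer. Add a hybrid-containing spike-in before the pull-down, express each gene's percent input relative to the spike-in's, and take the topotecan-to-vehicle ratio. This normalization cannot correct losses that happened during extraction.

The interval comes from camptothecin in human cancer lines, so spend a few wells comparing zero and 15 minutes at your most active genes, looking for a larger gain after washout. State both treatment and recovery times. If you need the level at exactly ten minutes, crosslink then and use ChIP of catalytically inactive RNase H1.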